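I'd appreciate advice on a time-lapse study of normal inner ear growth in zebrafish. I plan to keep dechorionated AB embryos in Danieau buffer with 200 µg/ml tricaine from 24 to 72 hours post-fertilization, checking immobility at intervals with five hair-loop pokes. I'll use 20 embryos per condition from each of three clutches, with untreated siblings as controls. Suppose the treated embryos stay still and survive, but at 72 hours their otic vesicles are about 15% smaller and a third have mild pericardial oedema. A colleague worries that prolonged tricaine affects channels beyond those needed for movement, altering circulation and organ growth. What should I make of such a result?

Tricaine at 200 µg/ml is about 0.8 mM, a full anaesthetic concentration. It enters an embryo within minutes, so tissues are exposed for essentially all 48 hours, while the heart matures and the otic vesicle inflates. It is not selective for the sodium channels of motor pathways, and concentrations of this order can depress cardiac function. The poke test confirms immobility but cannot show that circulation or epithelial fluid transport is normal.

The effect is substantial. A 15% reduction in diameter would mean roughly 40% less volume, and the same reduction in area would mean about 22% less. Because vesicle expansion depends heavily on fluid accumulation, modestly slower transport sustained for two days could produce this. Oedema in a third of embryos independently indicates disturbed circulation or fluid balance, and those without oedema cannot be assumed unaffected.

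Two alternatives deserve weighing. Tricaine is acidic, but the usual 5 mM HEPES in Danieau should limit the pH fall to a few tenths of a unit, which is unlikely to explain this. Immobility itself could influence growth, but it explains the oedema less readily, since embryos paralysed at the neuromuscular junction retain their heartbeat.

The colleague's concern is therefore the likeliest reading: this regimen perturbs development, and its growth curves should not be presented as normal, although the result does not identify the channels responsible. A better approach is immobilization with α-bungarotoxin, injected as protein or mRNA, with vesicle size, body length and heart rate compared against untreated siblings. Normal ears in those paralysed embryos would also exclude immobility as the cause.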